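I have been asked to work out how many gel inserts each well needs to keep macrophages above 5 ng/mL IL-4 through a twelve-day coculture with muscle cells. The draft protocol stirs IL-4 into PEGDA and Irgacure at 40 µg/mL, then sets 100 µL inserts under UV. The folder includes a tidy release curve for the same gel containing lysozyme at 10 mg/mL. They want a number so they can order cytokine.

The usual calculation would scale the lysozyme curve down to the IL-4 dose, but that could overestimate delivery fiftyfold or more. Curing radicals probably consume a small amount of protein, negligible at milligrams per millilitre and almost the entire load at micrograms per millilitre.

I need a curve from inserts that meet IL-4 only after polymerisation. I will cure 10% PEGDA (4 kDa) with 0.5% Irgacure 2959 and 5% 3-sulfopropyl acrylate potassium salt, whose anionic groups slow the cationic cytokine's escape. After five days of washing in warm PBS, sterilisation and three rinses, each insert gets 24 hours at 37 °C in 0.5 mL of IL-4 at 2 µg/mL.

Then I will measure release using the coculture's medium and feeding schedule. My first estimate of insert number is 5 ng/mL times well volume, divided by the nanograms one insert releases in its weakest interval. That describes the end of an interval, so I must also sample soon after feeding. Direct coculture is untested, and I will confirm the macrophage response before we order in bulk.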